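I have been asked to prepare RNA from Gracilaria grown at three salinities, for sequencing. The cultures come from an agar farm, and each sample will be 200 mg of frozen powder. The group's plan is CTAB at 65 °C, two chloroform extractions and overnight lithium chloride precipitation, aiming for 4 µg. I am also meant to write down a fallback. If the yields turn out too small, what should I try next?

My first impulse is to clean harder, which assumes that whatever is most plentiful in a sample must be what limits recovery. Yet a poor yield can also come from the purification itself. When the target is unstable, extra hours and extra tubes each take a share, and answering that loss with more cleanup only adds to it.

The plentiful thing here is agar, and the long procedure is our CTAB prep. It earns its keep in brown seaweeds, with their phenolics and alginate. Reds like this one probably carry less that interferes, and lose more through slow handling. I could spend the whole harvest on variations, then wrongly declare the alga intractable. Changing the CTAB temperature is unlikely to rescue it, and a specialist kit for polysaccharide-rich plants can give under a microgram.

So the next thing to try is guanidine and a silica column, which in agar producers gives about four or more times the CTAB yield, usually with better integrity. I will vortex the powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA, spin at 15,000 g for five minutes, and load the supernatant with an equal volume of ethanol. Washing, elution and DNase treatment follow. As the evidence covers few species, I will pilot it in triplicate, and do so before we use any salinity samples.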